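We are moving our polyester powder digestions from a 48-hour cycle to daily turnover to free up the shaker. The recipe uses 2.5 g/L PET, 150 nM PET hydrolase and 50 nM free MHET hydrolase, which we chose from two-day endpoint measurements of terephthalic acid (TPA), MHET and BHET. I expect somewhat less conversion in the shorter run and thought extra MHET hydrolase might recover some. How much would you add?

Repeat the dose comparison at your new harvest time, and include a flask with no MHET hydrolase. That flask may convert the most PET at 24 hours. The free helper can slow its partner straight away, even when scarce, and repays this only once MHET would have become inhibitory. Your shorter cycle may end before the repayment, so adding more could deepen the loss.

With PET hydrolase held at 150 nM, compare 0, 25, 50, 75 and 150 nM helper. Collect samples at 12 and 24 hours, plus 36 and 48 to locate any crossover.

Use conversion = 192.2 g/mol × moles of (TPA + MHET + BHET) ÷ starting PET mass, and normalize to the helper-free flask at each hour. Values under one reveal net slowing. If TPA itself is your goal, rank by conversion multiplied by TPA's molar fraction, since better purity may offset slower breakdown.

Decide from the 24-hour values. Reports on this effect conflict, so confirm your choice with a second series before rewriting the recipe.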